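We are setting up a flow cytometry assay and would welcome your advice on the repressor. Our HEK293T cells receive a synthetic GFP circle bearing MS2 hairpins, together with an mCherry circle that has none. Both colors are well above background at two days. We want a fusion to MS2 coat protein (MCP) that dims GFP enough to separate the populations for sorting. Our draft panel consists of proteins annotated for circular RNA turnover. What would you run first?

Run MCP-CNOT7 and MCP-DCP1A first. Your annotation filter is likely to exclude them because they act in tail and cap removal, but tethered repression does not require those ends. Each can reduce circle output about tenfold, whereas a recognized turnover factor such as YTHDF2 may not even halve it. Rank candidates by what they do on your reporter, since even catalytically dead CNOT7 represses.

Treat the circles with RNase R and check them on a gel. Supply effectors as capped, tailed mRNA, starting at six parts effector to one part of each circle. Include Flag-MCP as the neutral control, plus a GFP circle without hairpins.

At 48 hours, gate on live, single, mCherry-positive cells and subtract autofluorescence. Calculate remaining output as median GFP/mCherry with effector divided by median GFP/mCherry with Flag-MCP. Check that mCherry itself is unchanged.

The tenfold expectation rests on limited luciferase evidence, and stable GFP made before repression begins may shrink your separation. Run a time course and dose series before setting the sorting gates.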